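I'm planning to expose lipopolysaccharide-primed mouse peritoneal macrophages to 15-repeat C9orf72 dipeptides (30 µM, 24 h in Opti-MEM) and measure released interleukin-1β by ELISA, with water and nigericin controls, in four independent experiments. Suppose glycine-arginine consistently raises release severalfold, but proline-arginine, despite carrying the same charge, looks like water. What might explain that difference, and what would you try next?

Equal charge doesn't give these peptides equal behaviour. Glycine leaves the backbone flexible and able to donate hydrogen bonds, whereas proline makes it stiff and extended. That can change self-association, membrane binding and where the peptide ends up, and therefore whether it causes the lysosomal damage or potassium efflux that activates NLRP3.

Your signal requires pro-IL-1β to be made, cleaved, released and detected. PR can inhibit translation, so it might deplete the precursor and hide activation. However, priming has already built up a pool, and PR would have to remove most of it before triggering any release. Loss of cytokine to plastic or interference in the ELISA would likewise need to be severe and peculiar to PR, which seems unlikely.

At the release step, GR could simply rupture cells and spill uncleaved precursor, which many ELISAs partly detect. That could contribute over 24 hours, so check the product's size. Peritoneal cells might also respond unusually, but both peptides meet the same preparation, and the machinery is shared with other macrophages. Another source would more likely change the magnitude than abolish the difference.

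The likeliest explanation is a real, sequence-dependent difference, with GR better at triggering NLRP3. Next I'd test GR with MCC950 and with raised extracellular potassium, measure LDH, and blot lysates and supernatants for 31 kDa precursor and 17 kDa mature IL-1β. Add nigericin to PR-treated cells to confirm that they can still respond. If they can, compare uptake and lysosomal damage for the two peptides across doses and earlier times.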